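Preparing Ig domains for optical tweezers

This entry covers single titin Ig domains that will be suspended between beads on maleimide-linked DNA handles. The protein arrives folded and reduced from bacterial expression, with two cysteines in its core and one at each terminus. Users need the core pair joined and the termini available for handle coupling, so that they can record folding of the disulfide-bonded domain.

1. Remove reductants and EDTA, which would defeat copper-catalysed oxidation.
2. Incubate overnight with 1 mM CuCl₂ and 0.3% hydrogen peroxide. Without copper, buried pairs can remain largely reduced for days. Use room temperature if 4 °C proves insufficient.
3. Apply 20 mM TCEP for 30–60 minutes on ice to free the termini while preserving the buried bond.
4. Gel-filter before coupling, because leftover reagents interfere.
5. Confirm shortened unfolding steps, correct mass and absence of aggregates, because these conditions are not widely tested and can damage protein.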